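Users of a limited resource gain at one another's expense. An activated receptor that boosts a signal in cultured cells can, when overexpressed in a fly's developing wing, drive that signal below normal. It probably monopolizes a partner required by the wing's own receptor.

Likewise, the DNA-cutting enzyme Cas9 cleaves less target when unrelated DNA competes for it. Some competitors have disproportionate effects: weight for weight, fragmented genomic DNA can be much more inhibitory than plasmid, although the reason remains unsettled.

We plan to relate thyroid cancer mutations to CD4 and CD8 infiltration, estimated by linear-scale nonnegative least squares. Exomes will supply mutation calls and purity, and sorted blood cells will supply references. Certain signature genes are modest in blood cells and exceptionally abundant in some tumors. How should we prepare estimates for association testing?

The two similar references depend on a common stock of T cell signal, as the receptors depend on a partner and the DNAs on enzyme. Nothing binds here, however. The advantage comes from squared error, which rewards whichever reference better fits an enormous gene. Its estimate climbs while the other sinks, so a mutation that raises that gene could seem to switch T cell subsets.

Trim each reference's top 1%, but expect tumor-specific extremes to remain. Fit, and correlate CD4 with CD8. If r ≤ -0.3, pool the highest remaining signature gene from each tumor, delete the pool throughout tumors and references, and refit. Cycle until r passes the heuristic limit of -0.3. Check surviving markers and agreement with staining, then test mutations against the refitted values.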